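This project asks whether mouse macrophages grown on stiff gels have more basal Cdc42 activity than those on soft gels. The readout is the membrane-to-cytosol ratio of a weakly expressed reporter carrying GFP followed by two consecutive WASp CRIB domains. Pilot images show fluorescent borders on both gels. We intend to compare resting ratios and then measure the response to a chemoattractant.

Resting ratios from this construct will not be scored as activity. Directly paired WASp CRIBs can coat the membrane without stimulation, despite weak expression. We will substitute CRIB–GFP–CRIB and dimericTomato–CRIB, which partly avoid this cost of avidity and outperform a lone domain in relocation. Because the prelocalization evidence is qualitative and comes from one construct in HeLa cells, we will compare both with free fluorescent protein in resting macrophages. After rejecting strongly rimmed designs, we will select the one with the greatest stimulated cytosolic depletion, 100 × (1 − after/before), using background-corrected intensities.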